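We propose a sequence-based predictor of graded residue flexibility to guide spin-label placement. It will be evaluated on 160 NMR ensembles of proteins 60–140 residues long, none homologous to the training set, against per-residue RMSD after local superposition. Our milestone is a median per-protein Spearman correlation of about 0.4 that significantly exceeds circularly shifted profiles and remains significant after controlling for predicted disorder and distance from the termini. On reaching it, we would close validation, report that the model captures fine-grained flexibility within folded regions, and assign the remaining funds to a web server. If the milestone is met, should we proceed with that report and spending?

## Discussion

The claim depends on how much real motion survives the passage from protein to benchmark. An NMR experiment yields averaged restraints, a calculation finds structures that satisfy them, and the depositor keeps a small set of favourable models. Their spread is large wherever restraints are sparse. Motion can cause that sparsity, but so can overlapping peaks, missing assignments and a shortage of nearby protons. Local superposition then removes misleading displacement of whole segments, while leaving this local uncertainty in place.

Excluding homologues makes memorization unlikely, and 160 proteins should give a reasonably stable median. Circular shifts show that the agreement is more than a coincidence between smooth profiles. Controlling for disorder and distance from the termini removes much of the easy signal from floppy tails.

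What passes through all those filters is the contrast between loops and regular secondary structure, and between exposed and buried residues. Both are predictable from sequence, and both influence restraint density. A rigid surface turn containing glycine can have a high RMSD simply because few distances define it. A model recognizing only such features could plausibly reach 0.4 and pass every proposed test. It would add little for spin labelling, where the choice is usually among sites already known to be exposed.

Meeting the milestone would therefore support prediction of ensemble spread, but there is a substantial risk that it would not reflect fine-grained dynamics. The report and server spending should wait for one further validation, using backbone order parameters from relaxation measurements on the folded regions of nonhomologous proteins. In that test, the model should outperform a simple baseline built from predicted secondary structure, burial and residue type. If it does, the claim and the server are justified. Otherwise, only the narrower result should be reported.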